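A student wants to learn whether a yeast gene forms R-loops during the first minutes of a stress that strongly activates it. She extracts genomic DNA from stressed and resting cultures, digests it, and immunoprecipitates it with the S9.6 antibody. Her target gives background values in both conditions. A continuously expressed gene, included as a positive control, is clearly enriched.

**1. Does the successful control establish that her target lacks R-loops?**

No. It establishes that hybrids at the control gene endured the preparation. This assay, DRIP, can overlook hybrids at rapidly induced genes, probably because they come apart during unfixed extraction.

**2. Which experiment should follow, and what is its critical step?**

She should perform R-ChIP in cells expressing FLAG-tagged RNase H1. The critical step is crosslinking ahead of pelleting, with 1% formaldehyde for 10 minutes at the culture's temperature. She then quenches, shears the chromatin, collects it on anti-FLAG beads and quantifies the recovered DNA as percent input. The target should gain signal under stress and exceed an intergenic region. It must also exceed a stressed empty-vector sample, because highly transcribed DNA precipitates nonspecifically.

**3. How far could she trust a positive result?**

It would be indirect support, since it reports where the enzyme sits. Evidence that R-ChIP outperforms DRIP at induced genes generally is also sparse. She can seek confirmation in an associated phenotype, which should intensify in a THO mutant and fade when RNase H1 is overexpressed.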